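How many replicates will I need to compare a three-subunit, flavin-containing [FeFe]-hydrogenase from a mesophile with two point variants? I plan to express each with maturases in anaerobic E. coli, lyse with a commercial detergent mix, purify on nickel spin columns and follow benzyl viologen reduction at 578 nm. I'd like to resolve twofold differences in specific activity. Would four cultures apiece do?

Before counting cultures, notice that every sample passes through one extraction that you haven't validated for function. Replication averages out scatter, but damage common to all preparations simply repeats, and normal protein recovery can conceal it. If your lysis mix inactivates most of the enzyme, all three proteins could sit near the blank and appear equivalent. Any differences might reflect survival during extraction more than catalysis.

There is a specific reason to suspect this. One four-subunit [FeFe]-hydrogenase remains purifiable after B-PER lysis, yet has over 40-fold less activity than after sonication with dithiothreitol and flavin mononucleotide. The mechanism is unresolved, and some single-subunit relatives tolerate detergent, so yours needs testing.

Split one wild-type pellet, giving both halves 1 mM dithiothreitol and 2 mM flavin mononucleotide. Treat one with your detergent and sonicate the other in 5-second bursts below 10 °C until protein release levels off. Use nitrogen-saturated buffers and argon flushing, which protect the four-subunit enzyme adequately. Compare activity per milligram in extracts and eluates, and adopt sonication unless detergent matches it.

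As your enzyme is new, also try buffers with and without fresh dithionite, resin permitting, because some relatives reportedly fade faster without it. Then set your replicate number from the culture-to-culture variation under the winning procedure.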